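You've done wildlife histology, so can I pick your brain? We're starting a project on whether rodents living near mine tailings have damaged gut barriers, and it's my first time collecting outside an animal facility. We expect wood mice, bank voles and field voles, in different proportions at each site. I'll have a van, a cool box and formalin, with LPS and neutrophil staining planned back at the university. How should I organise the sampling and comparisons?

Compare exposed and reference animals within each species. Mice and voles differ in diet and gut biology, so pooling them could make species mix look like tailings damage.

1. Choose at least three tailings and three habitat-matched reference sites, trapped in the same season. Aim initially for ten adults per species per site, prioritising whichever species occurs everywhere.

2. Arrange ethical approval, permissions (including shrew bycatch) and hantavirus precautions. Live-trap and dissect immediately after euthanasia, since autolysis mimics barrier damage.

3. Record species, sex, weight, breeding condition and gut worms. Save faeces for coccidia counts.

4. Take liver and mesenteric nodes before opening the gut, to limit LPS carryover. Chill kidney for metal analysis and freeze it that evening.

5. Fix consistent, unflushed segments of ileum, caecum and colon in ten volumes of buffered formalin for 24 hours, outside the cool box, then transfer to 70% ethanol.

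6. Pilot the stains in each species. Myeloperoxidase is a better bet for voles than mouse Ly6G, with spleen as a positive control. Mix sites across runs and score blind, excluding luminal LPS.

7. Estimate exposure effects by species, with site as a random effect and parasites as a covariate. If species barely overlap between sites, use kidney metal levels as a within-species gradient.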